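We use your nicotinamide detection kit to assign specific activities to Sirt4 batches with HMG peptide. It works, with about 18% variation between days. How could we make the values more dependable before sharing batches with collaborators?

Run a reference Sirt4 batch on every plate and report each new batch relative to it, alongside its absolute activity. Single-use aliquots stored at −80 °C should let you cancel much of the daily variation.

Include a fresh nicotinamide standard curve and a no-peptide blank each time. Aliquot the peptide and NAD+ too, since NAD+ breaks down to nicotinamide. Keep temperature and timing fixed, use near-saturating substrates, and check that two enzyme concentrations give proportional initial rates.

Label values as nicotinamide release. HMG peptide also stimulates NAD+ hydrolysis by Sirt4, so even blanked values may overstate deacylation two- to threefold. For a conversion factor, measure deacylated peptide in your reference reaction by HPLC.

Assign each value from three separate days, which brings 18% variation down to a standard error of about 10%, and always measure protein the same way. Send collaborators the mean, standard deviation, assay conditions and a reference aliquot.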